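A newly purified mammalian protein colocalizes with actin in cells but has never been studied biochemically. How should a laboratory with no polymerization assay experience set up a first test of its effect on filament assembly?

Start with a pyrene-actin polymerization assay, comparing actin alone with several concentrations of the protein. Fluorescence rises as filaments form, and all you need is a fluorimeter or plate reader set to about 365 nm excitation and 407 nm emission. Buy both unlabelled and pyrene-labelled rabbit muscle actin.

Dilute the actin to about 10 µM in G-buffer (5 mM Tris pH 8, 0.2 mM CaCl₂, 0.2 mM ATP, 0.5 mM DTT), leave it on ice for at least an hour, then spin at 100,000 g for an hour to remove filaments that would seed assembly. Dialyse your protein into a compatible buffer and spin it too.

Use 2 µM actin, 5 to 10% labelled, in 100 µL reactions. Incubate it for two minutes with 0.2 mM EGTA and 50 µM MgCl₂. Then add the protein together with a 10× salt stock to give 50 mM KCl, 1 mM MgCl₂, 1 mM EGTA and 10 mM imidazole, pH 7. Start reading immediately, every 10 seconds at 25 °C, for an hour or until the signal plateaus. Practise with actin alone until the half-times agree within about 10%.

Try 10 nM, 100 nM and 1 µM protein, keeping the volume of storage buffer identical, since salt and glycerol alter assembly. Include storage buffer with actin, protein without actin and, ideally, Arp2/3 complex plus VCA as a positive control.

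A shorter lag suggests nucleation or severing, while slower assembly suggests capping or monomer binding. A lower plateau could mean less polymer or simply pyrene quenching, so check it by pelleting the filaments and running supernatant and pellet on a gel. Do this co-sedimentation even if the curves are unchanged, with a protein-only control, because many proteins bind filaments without affecting assembly. If you find a kinetic effect, TIRF microscopy is the best next step for separating nucleation from elongation.

Before calling the protein inactive, try 25 mM KCl, since salt weakens electrostatic binding. When you test cell-like conditions, set salt, temperature and pH together (100 mM KCl, 37 °C and pH 7.0, adjusted warm), because raising only the salt may give a false negative. Run actin alone in each condition.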